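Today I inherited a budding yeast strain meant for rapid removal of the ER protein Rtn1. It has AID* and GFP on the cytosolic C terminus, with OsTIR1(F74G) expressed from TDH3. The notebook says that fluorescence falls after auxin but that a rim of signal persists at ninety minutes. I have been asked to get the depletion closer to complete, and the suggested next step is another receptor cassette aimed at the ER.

Before adding anything, I should try less receptor. Supply is already sufficient with ADH1, and TDH3 can leave more target behind while also eroding it before treatment. Another cassette could aggravate both problems. That pattern rests on few proteins, so I need to test it on Rtn1.

I will rebuild with ADH1 and with weak RNR1, keeping the old strain for comparison. Growing cultures will get 0.5 µM adamantyl-auxin, with readings, F(t), at 0, 15, 30, 60, 90 and 120 minutes. Untagged cells give me B, and tagged cells lacking receptor give me N. I will work out basal loss from 1 − (F(0) − B)/(N − B) and the surviving fraction from (F(t) − B)/(F(0) − B).

I also need Rtn1's abundance rank. Around the 80th to 90th percentile, I can hope for roughly 90% loss by 30 minutes and over 95% by 60. In the top 5%, it may simply need two hours or longer. I will keep the promoter that leaves least Rtn1 at our assay time without unacceptable basal loss.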